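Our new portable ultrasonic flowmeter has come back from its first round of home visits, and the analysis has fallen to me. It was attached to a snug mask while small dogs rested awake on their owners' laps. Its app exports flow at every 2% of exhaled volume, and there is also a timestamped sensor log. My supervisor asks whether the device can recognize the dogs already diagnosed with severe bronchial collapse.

The tidy export is tempting, but equal volume steps are wrong for this question. Severe collapse can produce a brief gush followed by a lengthy trickle, without scooping. Most of the expiration's duration would land in the last handful of points, whatever sensor measured it. I'll work from the log.

After verifying zero flow, I'll pick five to ten regular breaths, closing each at the next sustained inspiration. From flow against time, I want the interval after flow sinks below 25% of its peak, divided by expiratory duration, Te. From remaining volume against time, I want 100 × ∫V(t)dt / (tidal volume × Te). A tail should raise the first number and pull the second well below the 50% that constant flow gives. I'll report medians per dog.

A relaxed lap dog might simply pause between breaths, and masks slip, so I must check that each tail is real, repeated outflow. Before anyone uses this meter diagnostically, we'll need to test thresholds against blinded bronchoscopy in coughing patients.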